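A fluorescent reporter of Rorc gene activity is meant to let immunologists count rare innate lymphoid cells in mice. Unfortunately, the far more plentiful T cells carry it too, and those displaying little T cell receptor slip past the usual exclusion step. The count can swell severalfold unless a further marker, CD5, is used to expose them.

The difficulty is a general one. A tag earns its reputation in the cells that people care about, and is then trusted to be absent from all the rest.

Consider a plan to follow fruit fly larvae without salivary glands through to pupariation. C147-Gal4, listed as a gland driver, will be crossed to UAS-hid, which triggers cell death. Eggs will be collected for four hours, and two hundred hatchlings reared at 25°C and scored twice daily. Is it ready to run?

It too lets one tag define the target. C147 corresponds to the reporter, and any other tissue expressing it corresponds to the stray T cells. This cross leaves no surviving larvae, probably because vital cells die along with the glands, so it exaggerates how much the animal needs them. AB1, T155 and 34B fail likewise, and more hatchlings are unlikely to help.

An immunologist can exclude intruders after staining, but killed tissue cannot be restored, so here the tag itself must change. Use GawB-derived hsp70-Gal4 with no heat shock, which happens to be continuously active in larval glands. Check its pattern in all three instars with nuclear GFP. Keep the hid cross at 25°C, never reaching 30°C, where heat can switch it on elsewhere. Feed freshly made yeast paste, keep it moist, and confirm in a pilot that the glands disappear and the animals pupariate.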